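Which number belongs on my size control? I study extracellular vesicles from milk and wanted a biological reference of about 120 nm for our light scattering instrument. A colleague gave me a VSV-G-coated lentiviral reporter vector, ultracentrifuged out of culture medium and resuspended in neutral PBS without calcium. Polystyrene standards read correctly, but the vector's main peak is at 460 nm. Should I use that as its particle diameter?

Your vector was moved out of serum into plain PBS. With little serum protein per virion, these particles can stick together despite their negative charge, so 460 nm probably describes clusters. That makes it a poor size reference.

To check, dilute aliquots and add serum up to 10%, keeping pH below 7.4. Look for the large peak giving way to one around 60-100 nm. Serum also scatters there, so include serum blanks and confirm that the signal now survives a 0.2 µm filter. Formulations may differ, so test yours and keep calibrating with polystyrene.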